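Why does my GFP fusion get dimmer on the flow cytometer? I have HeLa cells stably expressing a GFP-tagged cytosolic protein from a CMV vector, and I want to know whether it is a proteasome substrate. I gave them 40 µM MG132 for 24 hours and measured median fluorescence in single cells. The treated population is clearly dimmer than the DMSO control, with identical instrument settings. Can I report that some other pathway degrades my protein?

Best answer: Not yet, because fluorescence reflects production as well as removal. CMV does not guarantee constant mRNA, and a long, strong MG132 treatment can lower the transcript enough to dim even a real substrate.

For an unsecreted protein, the steady-state amount is roughly t × m / d, where m is mRNA abundance and t and d are the translation and degradation rate constants. If degradation halves while mRNA drops to a quarter, you end up with half the protein.

Split each sample between the cytometer and RT-qPCR. Treat the RNA with DNase, include controls without reverse transcriptase, confirm that reference genes are stable at equal input, and calculate 2^(−ΔΔCt). If message and fluorescence are both down, your experiment cannot answer the question either way.

Next, test 1–10 µM for 2–8 hours and pick the gentlest condition that raises polyubiquitin while sparing viability and message. Run a short chase there. Slower loss with both MG132 and epoxomicin supports proteasomal degradation.

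Evidence for this effect is limited, and MG132 boosts CMV expression in some cells, so let your own RNA measurement decide.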